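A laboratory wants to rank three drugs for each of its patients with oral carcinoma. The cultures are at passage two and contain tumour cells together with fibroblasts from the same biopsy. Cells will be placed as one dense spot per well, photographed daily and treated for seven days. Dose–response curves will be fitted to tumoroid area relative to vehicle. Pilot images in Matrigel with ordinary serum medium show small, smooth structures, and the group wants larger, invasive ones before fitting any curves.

The ranking is meaningful only if the gel keeps its shape. Adding collagen I is the familiar way to encourage invasion, but it activates cancer-associated fibroblasts (CAFs), which pull on its fibres and can destroy the gel in about five days. Contraction reduces apparent area and so resembles a drug response. No safe collagen dose is established. Use pure Matrigel at 4 mg/mL and obtain invasion through the medium.

1. Grow CAFs, ideally myofibroblastic and near passage four, to 80–90% confluence in DMEM/F12 with 10% fetal bovine serum. Collect the medium, centrifuge it, filter at 0.22 µm and store a pooled batch at −80°C.
2. Mix it 1:1 with complete Endothelial Cell Growth Medium 2, which supplies EGF, FGF2, IGF1 and VEGF. Simply lowering serum fails to sustain CAFs.
3. Set 30 µL of Matrigel per well of a 96-well imaging plate for two hours.
4. Spot 5,000 cells in 5 µL onto the surface. If embedding is required, add 10 µL more gel and inject the cells centrally before it sets, accepting slower growth.
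5. Feed with the mixture. A change every two to three days is reasonable, although untested.
6. Follow untreated wells from every patient through day seven, looking for gel retraction and fibroblasts spreading on the plate bottom.
7. Measure area and complexity, perimeter²/(4π × area), which is one for a circle and rises with irregularity.
8. Stain for E-cadherin and vimentin to confirm that both populations persist. Double-positive cells suggest partial epithelial–mesenchymal transition and should not be counted as CAFs.

Fit curves and rank the drugs only for cultures whose gels remain intact. The evidence for this recipe is limited and largely qualitative, so each patient's controls matter. Longer treatments and irradiation require their own validation.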